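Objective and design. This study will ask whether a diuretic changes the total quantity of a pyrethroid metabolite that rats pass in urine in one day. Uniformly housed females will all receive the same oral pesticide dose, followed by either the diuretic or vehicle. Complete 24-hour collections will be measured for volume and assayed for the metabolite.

Analysis. Conversion to amount offers little when full-day urine from uniformly housed rats is used simply to mark pesticide dose. Here the endpoint is daily excretion itself, and the treatment raises urine volume, so concentration could fall even if excretion stayed the same. The standard calculation therefore applies. For each rat, concentration in ng/mL will be multiplied by volume in mL, and divided by body weight if weights differ. We will compare amount excreted between the diuretic and vehicle groups and report the difference with its confidence interval.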